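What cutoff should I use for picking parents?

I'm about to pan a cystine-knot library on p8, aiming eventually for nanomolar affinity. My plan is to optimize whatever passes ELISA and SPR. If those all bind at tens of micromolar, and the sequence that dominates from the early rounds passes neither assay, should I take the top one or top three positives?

Take your best positive, and test that dominant sequence too. Your cutoff can exclude a very weak binder that would mature below micromolar, although only one instance supports this.

Do a single pan of candidate versus unmodified scaffold phage, using equal inputs, plus and minus target. Titer the eluates directly. Drop the candidate unless its recovery both requires target and tops the scaffold's. If it does, optimize the two parents side by side, randomizing previously unvaried loops on p8 first and moving to p3 afterward. Keep whichever descendants perform best by SPR.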